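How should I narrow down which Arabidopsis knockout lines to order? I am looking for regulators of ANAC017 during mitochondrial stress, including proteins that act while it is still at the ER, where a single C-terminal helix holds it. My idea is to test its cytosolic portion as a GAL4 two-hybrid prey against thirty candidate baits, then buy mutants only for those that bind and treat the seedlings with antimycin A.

Add full-length ANAC017 before shortening that list. Its lettuce relative LsNAC069 works in ordinary GAL4 assays with its anchor, whereas the soluble fragment misses partners confirmed in plant cells. Your fragment could likewise discard the regulators you want.

Fuse the activation domain to the N-terminus and retain the native stop. Run this beside a deletion ending just before the helix, scoring histidine and adenine selection with empty-vector and unrelated-protein controls. Blot both preys. Carry positives from either into plant-cell confirmation, and order your knockouts from that list.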